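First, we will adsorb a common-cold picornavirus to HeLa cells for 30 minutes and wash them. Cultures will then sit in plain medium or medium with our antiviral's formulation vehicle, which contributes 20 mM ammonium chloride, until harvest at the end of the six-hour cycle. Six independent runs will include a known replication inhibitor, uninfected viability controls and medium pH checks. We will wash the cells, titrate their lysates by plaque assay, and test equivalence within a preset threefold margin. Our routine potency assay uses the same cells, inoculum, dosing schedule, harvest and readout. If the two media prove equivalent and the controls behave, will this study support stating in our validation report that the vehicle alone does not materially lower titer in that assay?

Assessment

Ammonium chloride is not an inert ingredient. Ammonia crosses membranes and becomes protonated in acidic compartments, raising endosomal pH within minutes, and many rhinoviruses need acidification to uncoat. During the 30-minute adsorption, some virus may already pass that step, depending on temperature, so this schedule could miss an effect that pretreatment would reveal. However, the routine assay adds vehicle at the same point. Whatever escapes inhibition here also escapes it there, and the proposed statement concerns only that assay.

The block is also reversible, so I wonder whether washing could erase an effect before it is measured. The vehicle stays on until harvest, though, and making progeny takes hours, so a brief wash cannot restore lost yield. Washing and dilution also leave very little ammonium in the plaque assay. Six hours covers roughly one cycle, leaving little opportunity for a delayed culture to catch up through further rounds, and the routine harvest is identical anyway.

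Could both arms look alike because the lysates mostly contain leftover inoculum? That would make equivalence uninformative, but the known replication inhibitor tests it. If that control lowers titer substantially, most of the signal comes from new virus and the assay can detect a reduction. Drifting medium pH or declining cell health could also affect yield, and both are being checked.

That leaves precision. A threefold margin is about 0.48 log units. With six paired runs and, for illustration, a standard deviation of differences of 0.2 log, the 90% confidence interval would extend about 0.16 log either way. Noisier data would make equivalence harder to demonstrate, so a pass would not simply reflect low power.

Yes, if equivalence is met and the controls behave, I am confident the study supports stating that the vehicle alone does not materially lower titer in that assay, as judged by the preset threefold margin. The test reproduces the conditions that the claim covers, so go ahead as planned.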